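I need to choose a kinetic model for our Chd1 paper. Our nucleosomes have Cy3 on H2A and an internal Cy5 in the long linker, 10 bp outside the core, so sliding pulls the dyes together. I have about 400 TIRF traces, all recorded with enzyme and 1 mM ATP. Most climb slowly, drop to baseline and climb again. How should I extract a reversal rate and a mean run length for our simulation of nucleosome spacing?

First establish what those drops are. Cy5 must enter the tightly wrapped core, where it may obstruct sliding and let DNA slip back. Your simulation would then inherit a reversal rate caused by the label.

1. Slide your exact construct beside unlabelled and exit-labelled versions, matching linkers and conditions. On a native gel, compare product positions and fraction shifted (product intensity divided by total nucleosome intensity).
2. Add recordings of nucleosomes alone, with Chd1 only, and with Chd1 plus a non-hydrolysable ATP analogue. Binding can give about half the rise and equally frequent resets. Within one octamer labelling class, excluding blinking and bleaching, credit hydrolysis only with the excess peak height and reset frequency.

If Cy5 impairs sliding, report inward movement with possibly abortive resets, and fit neither parameter. Measure productive steps with an exit-side dye and a long entry linker. If sliding is normal and drops require ATP, reversal becomes a reasonable candidate.

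Evidence for obstruction covers one enzyme and label position, and results differ between labs, so let your gel decide.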